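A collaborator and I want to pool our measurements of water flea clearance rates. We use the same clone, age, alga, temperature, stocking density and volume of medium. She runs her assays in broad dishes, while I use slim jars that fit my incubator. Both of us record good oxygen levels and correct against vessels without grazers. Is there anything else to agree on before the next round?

The same volume stands deeper in your jars than in her dishes. As water depth rises relative to diameter, water fleas swim more slowly and clear less, so expect your rates to be lower. Good oxygen and grazer-free corrections cannot remove a change in the grazing itself.

Each of you should divide water depth by internal diameter, then agree on one ratio and use vessels that give it. Before pooling existing data, measure the difference by running both shapes together, with about six grazed vessels and six controls of each.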